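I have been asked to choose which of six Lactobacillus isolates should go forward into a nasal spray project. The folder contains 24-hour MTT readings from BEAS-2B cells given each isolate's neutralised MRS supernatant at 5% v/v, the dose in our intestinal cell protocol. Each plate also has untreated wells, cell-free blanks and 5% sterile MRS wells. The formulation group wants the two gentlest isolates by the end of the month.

A shortlist is only useful if the differences come from the isolates, so I will first compare the sterile MRS wells with the untreated wells. Broth alone can take away half the BEAS-2B signal at around 3%. A tolerant line such as H69 can need tenfold more, so our intestinal dose gives me no assurance.

Could I just divide by the MRS wells? If they are badly injured, I would be ranking ratios of small, noisy signals from cells already in trouble. That could send the wrong isolates forward. In that case I need new plates.

1. I will keep our medium, serum, seeding density and exposure time fixed, and match the sterile broth's pH to the supernatants. Neutralising will not remove the broth's toxicity.
2. I will add 80 µL of broth to 1,920 µL of medium, then pass 1 mL into 1 mL repeatedly, giving 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Each supernatant gets the same series. I expect damage at the top two doses, so the low end matters most.
3. I will convert readings to viability with 100 × (treated − blank)/(untreated − blank).
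4. My ceiling will be the highest broth dose leaving about 90% viability, even if it is a fraction of a percent.
5. Within that range, I will divide each isolate's viability by the broth viability at the same dose. I will also plot everything against untreated cells and flag losses of 30% or more as cytotoxic.
6. I will rank isolates at one shared, tolerated dose, with confidence intervals. If all six follow the broth curve, I will report that this assay cannot separate them.

The 3% guide has a narrow evidence base, so my own broth curve takes precedence. If the group later wants 48-hour exposures, I will titrate again and expect a lower ceiling.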